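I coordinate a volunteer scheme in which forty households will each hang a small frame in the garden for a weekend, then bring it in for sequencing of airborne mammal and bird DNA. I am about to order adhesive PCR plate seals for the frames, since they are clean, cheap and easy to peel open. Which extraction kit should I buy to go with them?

Buy DNeasy Blood & Tissue, and fill the frames with dry sterile cotton gauze instead. Seals tend to give multiple off-target PCR bands, and changing kits or primers is unlikely to rescue them. Supply 7.5 cm squares, freeze them at −20°C on return, and give each an hour's lysis, intact and without beads. Hold to that kit, as others can halve the taxa cotton yields. Experience across habitats is limited, so try a few gardens first and confirm clean bands of the expected size before equipping everyone.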